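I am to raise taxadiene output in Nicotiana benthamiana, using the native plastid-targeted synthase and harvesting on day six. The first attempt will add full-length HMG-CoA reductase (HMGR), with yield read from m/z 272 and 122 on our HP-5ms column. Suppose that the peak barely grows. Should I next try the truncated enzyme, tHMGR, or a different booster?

I would be picking a winner by the size of one signal, while changing what else the sample contains. Anything that lands in the same place gets added to the intended product. I remember that an apparent amyloid band on brain blots can turn up in mice carrying only human tau, possibly because the antibody binds tau. It takes an animal lacking the supposed source to reveal that.

My equivalent is a leaf without the synthase, and tHMGR could well hand me a false success. HMGR raises a native compound that runs about 0.1 minute ahead of taxadiene and shares m/z 272, 257, 122 and 107. Truncation gives roughly ten times more of it, even with taxadiene unchanged.

So I'll try DXS and geranylgeranyl diphosphate synthase next, since they supply the plastid route. Every HMGR construct will also go into leaves by itself. I'll record full scans, look for the telltale 218, 203, 175 and 147, and count only a resolved peak that needs the synthase.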